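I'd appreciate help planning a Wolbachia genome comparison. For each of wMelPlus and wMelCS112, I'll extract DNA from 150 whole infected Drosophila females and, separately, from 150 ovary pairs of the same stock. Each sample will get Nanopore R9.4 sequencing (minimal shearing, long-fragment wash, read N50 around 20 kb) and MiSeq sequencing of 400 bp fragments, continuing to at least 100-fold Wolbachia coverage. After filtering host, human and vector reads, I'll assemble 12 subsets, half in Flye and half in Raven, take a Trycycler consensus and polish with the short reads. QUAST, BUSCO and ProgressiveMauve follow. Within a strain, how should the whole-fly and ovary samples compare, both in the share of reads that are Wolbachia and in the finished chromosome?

Read share depends on bacterial genomes per unit of host DNA. Wolbachia concentrates in the female germline, and dissection removes much host tissue and gut flora. Enrichment is limited, however, because nurse and follicle cells are polyploid, ovaries are rich in mitochondrial DNA, and whole females already contain ovaries and infected somatic tissues. Sequencing to 100-fold coverage, about 130 Mb of Wolbachia reads, compensates for any difference.

Misjoining at repeats could create a false inversion. Most Wolbachia repeats are insertion sequences of roughly 1–2 kb, though, which 20 kb reads readily span. Two assemblers and independent tissue samples make a shared error unlikely, and reads crossing both breakpoints can verify any inversion, particularly near longer prophage repeats.

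Ovaries should therefore give a modestly higher Wolbachia share, perhaps up to a few-fold as a rough estimate, depending on fly age and titre. Host reads will dominate both samples, so whole flies will probably need more sequencing. Within each strain, both should yield essentially the same circular chromosome of about 1.27 Mb, with matching gene order and BUSCO scores, apart from occasional residual homopolymer errors. After matching start position and strand, a between-strain difference present in both sample types can be treated as real.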